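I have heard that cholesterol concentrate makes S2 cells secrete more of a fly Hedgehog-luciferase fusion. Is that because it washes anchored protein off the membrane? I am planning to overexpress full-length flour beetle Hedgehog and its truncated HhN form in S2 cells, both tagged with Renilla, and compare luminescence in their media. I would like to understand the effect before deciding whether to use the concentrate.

With the fly fusion, the concentrate increases self-cleavage as well as secretion, and it does not increase secretion of HhN. Cholesterol is a reactant in that cleavage, and unsupplemented cultures have too little of it. Since only cleaved fusion is detectable in the medium, the likeliest explanation is that more mature protein becomes available to leave. Your idea could contribute too, as the lipids or carrier may help free anchored protein.

The effect is known for fly Hedgehog, but your beetle protein uses the same chemistry in the same host, so I would supplement. Plain medium risks making its output look poor beside HhN simply through incomplete maturation.

To explore your explanation, include full-length cultures given carrier alone and cultures given nothing. If carrier raises release, do not assign the entire gain to cleavage. If it does not, keep cleavage as the working explanation.

For the main comparison, give both beetle constructs 4 µL of 250× concentrate per mL from the start of expression until harvest.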